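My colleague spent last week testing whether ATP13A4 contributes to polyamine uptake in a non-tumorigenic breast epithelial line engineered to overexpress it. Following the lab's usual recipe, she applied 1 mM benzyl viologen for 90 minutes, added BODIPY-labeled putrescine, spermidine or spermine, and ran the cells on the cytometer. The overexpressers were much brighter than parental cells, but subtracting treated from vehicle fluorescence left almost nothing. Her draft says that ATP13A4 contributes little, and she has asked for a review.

The conclusion does not follow, because the subtraction assumes that the drug blocks this uptake. Benzyl viologen can inhibit native uptake in breast cancer cells while having no detectable effect in breast epithelial cells overexpressing ATP13A4. It might act on a cell-specific step before the pump, but that remains unproven. Her bright overexpressers already point to substantial transport.

She should repeat the experiment with methylglyoxal bis(guanylhydrazone), or MGBG, a spermidine analog that competes for uptake and reduces entry of all three probes.

1. Seed parental cells, wild-type overexpressers and cells expressing catalytically dead ATP13A4 D486N. Provide vehicle, blocker and unstained wells for each.
2. Use heat-inactivated serum to limit polyamine oxidation. Leave out aminoguanidine as a precaution, since it inhibits nitric oxide synthase, which supports endosomal polyamine uptake.
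3. Pretreat with 10 µM MGBG or vehicle for 30 minutes. This is the change that matters most.
4. Add each BODIPY-polyamine to separate wells at 1 µM for two hours.
5. Wash, measure mean fluorescence by flow cytometry, and subtract the unstained background.
6. Check viability and keep exposures brief, because overexpressers are unusually sensitive to MGBG. Excess unlabeled spermidine or spermine is a risky alternative, as roughly 1 µM can cost half their viability in a day.
7. Calculate the transporter-dependent signal as wild-type vehicle minus mutant vehicle.
8. Calculate the fraction blocked as 1 − (wild-type treated − mutant treated)/(wild-type vehicle − mutant vehicle).

She should expect wild-type fluorescence to drop while parental and mutant fluorescence hardly move. If she needs a stronger block, she can titrate within tolerated doses. Should a drug fail despite a wide gap between wild type and mutant, she should trust the genetic comparison.

The revised draft should acknowledge that MGBG is not specific to ATP13A4 and also inhibits S-adenosylmethionine decarboxylase. The overexpression evidence is limited to one cell background, without tests on purified protein, so both compounds deserve a pilot in any other line.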